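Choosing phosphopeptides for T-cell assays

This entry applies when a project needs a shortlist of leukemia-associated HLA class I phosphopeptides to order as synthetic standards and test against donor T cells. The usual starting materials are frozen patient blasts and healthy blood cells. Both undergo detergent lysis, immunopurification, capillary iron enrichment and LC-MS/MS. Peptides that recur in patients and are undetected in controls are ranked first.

1. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂, because intact DNA can block the capillary. Omit EDTA, which binds magnesium.
2. Spike phosphopeptide standards into the eluates, so that poor recovery in controls cannot pass for leukemia specificity.
3. Above all, clean on a hydrophilic interaction tip holding 10 µL of conditioned polyhydroxyethyl aspartamide. C18 can erase candidates by losing hydrophilic peptides and carrying over ion-suppressing detergents and polymers.
4. Dissolve dried material in 10 µL of 200 mM ammonium formate (pH 3), adding 90 µL acetonitrile to promote binding. Load, wash with 100 µL of the same mixture, and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.
5. Dry thoroughly from methanol, then esterify twice in a hood with 80 µL anhydrous 3 M methanolic HCl, drying after each round. Allow 15 minutes per round, which blocks carboxylates while limiting side products.
6. Enrich on Fe-NTA and search with +14.0157 Da on Asp, Glu and C-termini before ranking.

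The advantage for phosphopeptides remains unconfirmed, so try both cleanups on divided surplus material.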